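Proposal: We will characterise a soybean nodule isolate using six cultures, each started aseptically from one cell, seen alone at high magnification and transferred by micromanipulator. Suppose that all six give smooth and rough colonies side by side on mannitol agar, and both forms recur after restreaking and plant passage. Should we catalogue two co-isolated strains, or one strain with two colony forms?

Review: Differences between batches of medium would be the usual worry, but these forms share a plate.

More relevant is that you infer the number of organisms from what a culture produces. Such counts fall short when the starting unit conceals several members. Neuroscientists can likewise undercount the variables that neurons encode, probably in part because distinct clusters of responses merge. With nodule isolates, two bacteria can persist through streaking and plant passage, probably as clumps, and imitate dimorphism until dispersed with detergent.

That requires more than one founding cell, however. Each of your cultures starts from a cell seen to be alone, and each regenerates both forms. Take the second option. Catalogue one strain, describe both morphologies with the medium and incubation conditions, and proceed with ordinary characterisation.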